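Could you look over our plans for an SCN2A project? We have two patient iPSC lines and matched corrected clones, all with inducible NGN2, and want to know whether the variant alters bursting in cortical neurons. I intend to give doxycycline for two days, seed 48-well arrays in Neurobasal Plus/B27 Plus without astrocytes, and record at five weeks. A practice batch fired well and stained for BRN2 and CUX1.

Change the seeding medium first. Newly induced neurons remain sensitive to regional signals, and going straight into Plus raises posterior genes such as HOXA1 while lowering TBR1, even in patterned cells. You also need to pattern before induction, since a medium change alone will not give forebrain neurons. Your practice batch cannot settle identity, because unpatterned NGN2 neurons also fire and express BRN2 and CUX1.

1. Give the iPSCs 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, using E6 on the first day and N2B27 afterward. Do not substitute XAV939, which lets neural crest through.
2. Confirm PAX6 and FOXG1 with little SOX10. Wash, then induce with 2 µg/mL doxycycline for two days.
3. Replate in standard Neurobasal with B27 without vitamin A, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Spot 30,000 cells per well with dilute Matrigel onto PEI-coated electrodes.
4. Two days later, exchange 70% using the same medium.
5. On day five after replating, apply 1 µg/mL mitomycin C for one hour. Replace everything with retinoid-free medium containing 100 nM RO4929097.
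6. On day seven, switch to Neurobasal Plus/B27 Plus, which now supports firing with little change in gene expression. Replace half every four to five days.

At two weeks, look for roughly 80% of cells staining for FOXG1 and for TBR1, with low HOXA1 and PRPH. Expect firing to begin around day 17 and peak by about day 40. Continue through week seven for bursting, since week five may precede the plateau.

The evidence comes from a few lines in one laboratory, so check your markers in sister wells given Plus immediately, after a week or never. Describe the neurons as telencephalic unless you have further support for a specifically cortical identity.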